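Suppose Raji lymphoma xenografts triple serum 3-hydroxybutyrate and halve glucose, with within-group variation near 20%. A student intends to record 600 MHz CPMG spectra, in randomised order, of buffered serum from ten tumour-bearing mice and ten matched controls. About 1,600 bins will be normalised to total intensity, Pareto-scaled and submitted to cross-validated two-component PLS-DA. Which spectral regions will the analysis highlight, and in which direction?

The analysis will highlight 3-hydroxybutyrate bins as higher, and glucose bins as lower, in the tumour-bearing mice. The clearest 3-hydroxybutyrate feature will be its methyl doublet near 1.20 ppm, supported by the methylene signals near 2.31 and 2.41 ppm and the weaker methine multiplet near 4.15 ppm. Glucose will contribute a broad group of bins from about 3.2 to 3.9 ppm and the α-anomeric doublet at 5.23 ppm. Its β-anomeric doublet near 4.64 ppm will also fall, if it survives water suppression and exclusion of the water region.

Both changes are large against 20% variation, amounting to several within-group standard deviations. Ten mice per group should therefore separate mainly along the first component, with good cross-validated prediction. CPMG attenuates broad protein signals so that these small molecules stand out, and Pareto scaling gives weight to substantial peaks that change without raising empty bins to equal importance. The sign of a PLS component is arbitrary, so directions should be read relative to the side on which the tumour scores lie.

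Total-intensity normalisation needs a moment's thought, because glucose is a sizeable part of a serum spectrum. If it supplies roughly a quarter of the integral, halving it reduces the total by about an eighth, partly offset by the extra 3-hydroxybutyrate. Unchanged signals would then appear roughly 10% higher, which could give strong lactate or lipid peaks modest positive loadings. That is much too small to erase or reverse the main effects: glucose would still appear at about 0.55 times the control level, and 3-hydroxybutyrate at a little over three times.

The loadings and variable importance scores should thus point to raised 3-hydroxybutyrate and depleted glucose as the main features distinguishing the xenografted animals.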